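When deleting part of a promoter lowers reporter activity in cotton seedlings, it is tempting to announce an element needed for normal expression. But the bacteria used to deliver the reporter induce wound responses, and the deleted piece may merely have been answering those. Any procedure applied to living tissue can create the state that is then recorded.

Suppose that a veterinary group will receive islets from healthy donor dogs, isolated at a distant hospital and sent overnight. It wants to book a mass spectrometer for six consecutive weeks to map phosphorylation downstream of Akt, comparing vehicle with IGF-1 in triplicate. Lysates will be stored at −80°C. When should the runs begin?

The schedule assumes that the stimulus will work. Isolation and shipping are the counterpart of infection, although here stress signalling would hide a response instead of adding one. Six weeks could yield nearly identical samples and a false impression that Akt has few targets. Nor is there a milder bacterial strain to switch to, so any block needs relieving directly.

In non-diabetic human islets, shipped preparations can be unresponsive to insulin and IGF-1, partly owing to mTOR/S6K1 feedback, possibly stress-driven. Not all groups find this, and dogs need their own check.

Book only after a pilot blot. Incubate islets for 90 minutes with vehicle, 100 ng/mL IGF-1, the mTOR-damping compound MSDC-0160 (10, 20 and 50 µM), or both. Begin once a treatment reproducibly raises Thr308 and Ser473. If that takes the combination, reserve instrument time for all four groups, since the drug changes phosphorylation too.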